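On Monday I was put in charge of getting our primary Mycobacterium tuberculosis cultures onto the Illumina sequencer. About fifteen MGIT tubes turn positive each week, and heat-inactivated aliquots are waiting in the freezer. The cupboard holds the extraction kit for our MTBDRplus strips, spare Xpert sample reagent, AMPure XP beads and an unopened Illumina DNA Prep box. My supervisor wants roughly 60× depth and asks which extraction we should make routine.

My instinct is to cross off the strip kit, GenoLyse, because alkali denatures DNA and tagmentation needs duplexes. That would discard a workable option. With precipitation and bead clean-up, it can deliver mapping and depth similar to CTAB without the eight-plus hours. Enough usable DNA evidently survives or re-forms, though the mechanism is unsettled. I will pilot it before buying anything.

I will wash the inactivated cells in saline and treat them with DNase to reduce foreign DNA. Then I will follow the kit insert, stretching the 95°C step to ten minutes, and spin for ten minutes at 21,000 × g. I will transfer 190 µL of supernatant into 19 µL of 3 M sodium acetate and add 1 mL of cold absolute ethanol. That sits at −20°C for an hour before a ten-minute spin at 4°C. After a 70% ethanol wash and drying, the pellet goes into 20 µL of water. I will clean it with 20 µL of beads and start Illumina DNA Prep from the eluate.

I cannot extend this optimism to the Xpert reagent. Its extracts can fail library preparation even after purification, and even when the yield looks excellent. So I will screen with a mycobacterial PCR of about 600 bp, which can expose such failures. I hope for 100 ng or more, but neither a tenth of that nor a poor A260/230 will make me discard a tube. The final decision rests on library concentration, fragments of around 500 to 600 bp, mapping and depth.

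Three million 150-base reads at 80% mapping, divided over 4.4 million bases, cap mean depth near 82×. I will plan on a median in the mid-sixties and adjust afterwards.

The support for this route is thin, so I will test separate patient cultures, deliberately including poor growers, with CTAB alongside. Resistance calling will need its own validation.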